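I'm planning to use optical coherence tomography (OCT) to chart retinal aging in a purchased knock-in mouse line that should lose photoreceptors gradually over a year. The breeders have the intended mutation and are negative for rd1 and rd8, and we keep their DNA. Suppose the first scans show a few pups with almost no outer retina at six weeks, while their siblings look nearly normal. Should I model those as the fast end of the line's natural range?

Look for a second mutation before modeling them. A mouse colony with slow degeneration can also carry an unrelated allele that causes rapid loss. This has happened with Pde6b rd10 in one commercially sourced Mfrp rd6 colony. That doesn't tell us whether your line has it, but it justifies one extra amplicon. Your rd1 result concerns exon 7, whereas rd10 is in exon 13.

1. Start by Sanger sequencing Pde6b exon 13 in all breeders and the severe pups. Read c.1678C>T (p.R560C) on the coding strand. T/T pups with C/T parents would identify rd10. Such pairs average one-quarter homozygous offspring, and including those in your curve would credit the knock-in with damage from another gene.
2. Keep C/C breeders. If you find C/T or T/T animals, first try replacing them with tested C/C mice. Otherwise, outcross and select descendants with your intended knock-in genotype and no rd10. Removing only the severe pups would leave their parents passing the allele on.
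3. If rd10 turns up, revisit any existing measurements for exaggerated severity. Test the stored founder DNA and read the breeding records to work out whether it arrived with the mice or entered locally.
4. If genotyping isn't available, scan offspring at four and six weeks for a subset with severe thinning or detachment. OCT can flag likely homozygotes but won't reveal carriers, so retire both parents of each affected pup.
5. If the severe pups aren't T/T, test them for other known alleles, including rd1. A workable next move is whole-genome sequencing of affected and unaffected relatives at about 30-fold coverage. Filter under both recessive and dominant inheritance, look at coding changes first, and confirm that your candidate follows the phenotype in more animals.

Build the aging curve from offspring of breeders that pass these checks, and genotype incoming mice before you pair them.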